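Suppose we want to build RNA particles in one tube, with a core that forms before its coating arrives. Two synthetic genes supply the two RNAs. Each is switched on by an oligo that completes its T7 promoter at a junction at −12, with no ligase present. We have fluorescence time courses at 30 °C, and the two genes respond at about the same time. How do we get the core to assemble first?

You might suggest using less polymerase. But both genes share the enzyme, so you would slow them both. We need a control that belongs to just one gene, and the junction gives us one.

Ask which strand is broken there. Break the template at −12 and, surprisingly, the promoter works nearly as though it were whole. Break the non-template strand and the response takes something like twice as long.

So give the core gene an unbroken non-template strand, and let its activator complete the template. For the coating gene, do the reverse, leaving the template whole and letting the activator complete the non-template strand. Supply each activator at least equimolar to its gene. You have now staggered the products without editing either promoter sequence.

Remember that the slow gene still makes some RNA early, and that our factor of two comes from thin evidence. Time each RNA in both arrangements, alongside intact and unactivated controls. Then check that the gap is long enough for your cores to form.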